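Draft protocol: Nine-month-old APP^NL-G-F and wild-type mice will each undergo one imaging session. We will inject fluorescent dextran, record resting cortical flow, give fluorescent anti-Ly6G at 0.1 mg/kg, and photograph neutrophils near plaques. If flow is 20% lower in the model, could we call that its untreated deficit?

Comments: A label enters a living system whose normal state you want. Labels can alter their targets, much as a mitochondrial dye can make plant mitochondria look longer. This antibody, even at a non-depleting dose, can raise flow in amyloid mice but not wild-types, probably by loosening neutrophil adhesion. Laboratories' results are mixed, so anyone measuring after labelling should check for a shrunken deficit by comparing flow before and after injection.

That bias requires antibody in the blood during recording. Yours arrives afterwards, and there is no earlier session, so the answer is yes.

1. Record flow as drafted.
2. Give the usual 0.1 mg/kg and photograph the cells.
3. Report the 20% uncorrected, with its confidence interval.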